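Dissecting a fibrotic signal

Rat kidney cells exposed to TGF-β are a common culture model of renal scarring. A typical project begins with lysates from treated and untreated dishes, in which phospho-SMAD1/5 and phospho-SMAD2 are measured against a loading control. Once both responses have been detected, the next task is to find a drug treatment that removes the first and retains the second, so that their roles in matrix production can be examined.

The usual choice is 1 µM LDN-193189, validated against BMP4, but a dose that passes that test removes only part of the SMAD1/5 response to TGF-β. One untested possibility in these cells is that the inhibited receptor, ACVR1, continues to recruit SMAD1/5 for slow phosphorylation by TGFBR1. The remedy is to add a little of the TGFBR1 inhibitor SB-431542, to which SMAD1/5 phosphorylation is more sensitive than SMAD2 phosphorylation is.

1. Run a time course and locate the phospho-SMAD1/5 maximum, generally near one hour. Harvest there, because natural decay can pass for inhibition.
2. Prepare 1 µM LDN-193189 with a series of SB-431542 concentrations that includes 0.125 and 0.25 µM. This pairing is the essential step.
3. Stimulate cells with TGF-β in the presence of vehicle, each compound singly, each mixture, or 10 µM SB-431542, which suppresses both pathways. Keep one dish unstimulated.
4. Treat further dishes with BMP4, with and without LDN-193189, to establish that the compound works.
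5. Blot for both phosphoproteins and normalize the intensities. For each, calculate the fraction remaining as (inhibited − unstimulated) / (TGF-β alone − unstimulated).
6. Select the mixture with the least SB-431542 that gives a fraction near zero for SMAD1/5 and near one for SMAD2.
7. Measure target transcripts. ID1 and ID3 should lose most of their induction, whereas JUNB should keep its response. Reduce the SB-431542 if JUNB induction declines.
8. Where feasible, verify any effect on matrix production in cells lacking both SMAD1 and SMAD5. An incomplete knockdown can miss a real requirement.

The suggested concentrations derive from a handful of human and mouse mammary lines, so they are only a starting point for rat kidney. Renal endothelial cells need their own validation because endothelium uses ACVRL1. Finally, judge the block from the blot. Some phenotypes yield to partial inhibition, so their loss does not show that phosphorylation has ceased.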